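A Notch reporter is meant to show which cells are receiving a particular signal from their neighbours. In the fruit fly gut, the customary one marks strong recipients and leaves weakly signalling stem cells blank, so finding those takes another reporter. A tool fitted to the most obvious cases can make a difference of degree look absolute.

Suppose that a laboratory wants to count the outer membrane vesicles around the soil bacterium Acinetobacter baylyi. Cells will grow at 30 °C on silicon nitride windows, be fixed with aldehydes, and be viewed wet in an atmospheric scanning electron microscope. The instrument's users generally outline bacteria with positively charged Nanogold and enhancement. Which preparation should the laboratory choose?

Following local custom would mean hunting minute objects with a method proven on large ones, where whatever is faint risks being counted as nothing. Like the gut's stem cells, vesicles could disappear beside their brilliant neighbours, and a productive culture would seem barren.

Gold alone does leave vesicles indistinct in Flavobacterium johnsoniae, probably because it deposits too little metal on them, and counting them there calls for a membrane counterstain. The sensible starting point is therefore gold followed, in a fume hood, by 2% osmium tetroxide with ferricyanide, 1% thiocarbohydrazide, more osmium, overnight 2% uranyl acetate and brief lead citrate. Since the problem is only suspected in Acinetobacter, the laboratory should first image its purified vesicles with and without the counterstain, alongside a stained dish of medium alone to identify precipitates.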